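Anyone making dopamine neurons might assume that a medium good for converting fibroblasts will serve for glial progenitors too. It serves them poorly. They do better in another base medium without the chemical cocktail, possibly because they start developmentally closer to neurons.

Gait researchers face something similar when measuring how fast strides diverge. Curves for vertical force flatten sooner than those for forward pressure position, so a common fitting window treats them unequally. In each case, uniform handling favours one candidate.

Here is a sample facility request.

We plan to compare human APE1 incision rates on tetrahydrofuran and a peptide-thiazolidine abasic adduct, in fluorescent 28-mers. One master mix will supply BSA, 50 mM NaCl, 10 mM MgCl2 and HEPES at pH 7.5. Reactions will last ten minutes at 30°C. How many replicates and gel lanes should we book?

Before counting lanes, we ask whether the shared settings suit both samples. If they don't, replication only makes a biased comparison more precise. Here the master mix acts like the fibroblast medium, and the ten minutes like the short window. Both favour tetrahydrofuran, and every replicate would wrongly suggest that the adduct is no substrate.

Refitting can rescue gait data, but you would need fresh reactions. For unknown reasons, APE1 barely cuts this adduct in your mix even at micromolar levels, whereas about 20 nM saturates a slow reaction at pH 6.8 with 0.1 mM MgCl2.

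Book a pilot in both buffers, sampling at 0, 5, 10, 20, 30 and 40 minutes. That makes 24 lanes per enzyme concentration, plus enzyme-free controls. Add a 3′-labelled run to confirm that the cut fragment retains the peptide, then choose replicate numbers from the scatter in repeated pilot rates.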